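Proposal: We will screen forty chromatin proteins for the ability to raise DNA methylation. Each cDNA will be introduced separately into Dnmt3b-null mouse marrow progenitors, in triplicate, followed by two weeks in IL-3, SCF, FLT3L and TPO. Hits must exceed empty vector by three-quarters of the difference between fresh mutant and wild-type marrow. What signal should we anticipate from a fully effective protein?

Review: The screen adds methylating capacity to cells that have another source of it. Where a preparation provides an input for itself, some of the available response is spent before the experimenter contributes anything. A nitric oxide donor depolarises isolated snail neurons yet does almost nothing in intact ganglia, whose own nitric oxide probably saturates the response.

Here the internal provider is DNMT3A, which deleting Dnmt3b leaves intact. The masking is only partial, but your threshold allows little room. If controls recover more than a quarter of the deficit, a protein that restores wild-type methylation will be scored as a failure.

Expect empty-vector cultures to rise above fresh Dnmt3b-null marrow, probably because these conditions keep DNMT3A expression high. Dnmt3a-null cultures show little such drift. Its size is poorly established, but on a planning guess of 25–50% recovery, a fully effective protein would beat the control by only half to three-quarters of the fresh gap.

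Please pilot empty vector for the full two weeks, with wild-type DNMT3A as a positive control, and reconsider triplicates in that light. Define hits by (treated − control)/(wild type − control), using the measured, time-matched control.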